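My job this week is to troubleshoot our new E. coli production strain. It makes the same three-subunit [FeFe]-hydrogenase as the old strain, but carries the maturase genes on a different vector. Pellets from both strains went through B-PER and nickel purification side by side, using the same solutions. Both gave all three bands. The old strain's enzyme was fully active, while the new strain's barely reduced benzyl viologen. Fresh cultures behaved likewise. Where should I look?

The telling detail is that the identical enzyme came through the same extraction fully active when the old strain made it. Good bands with poor activity after B-PER would ordinarily make me suspect lysis, since detergent protocols can nearly inactivate some multisubunit hydrogenases. Without that control, I would first sonicate under argon with DTT and FMN. Our complex evidently tolerates the present procedure, so I will keep it and investigate maturation, which is what the new vector should affect.

First I will verify the plasmid, including its promoters and the genes for HydE, HydF and HydG. Next I will check that its origin is compatible with the hydrogenase plasmid and that we are using the right antibiotic and inducer. Then I will grow both strains in one batch of medium, with matched iron and cysteine supplements, and compare soluble maturase levels.

Finally, I will replace the new vector with the old one in the new strain and measure activity per milligram again. Restored activity would place the fault with the vector.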